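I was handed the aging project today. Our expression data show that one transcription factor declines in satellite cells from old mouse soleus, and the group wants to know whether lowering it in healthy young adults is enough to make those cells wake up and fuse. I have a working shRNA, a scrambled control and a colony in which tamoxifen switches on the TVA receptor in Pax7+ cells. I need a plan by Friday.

A red cell in a section arises when a reporter virus integrates into a satellite cell, and a red fiber arises when that cell fuses. My instinct is to injure first, since RCAS favors dividing cells, but injury starts activation within minutes and would mask my effect. Repeated systemic dosing can label enough cells without it.

I'll therefore leave the soleus alone. Three days after tamoxifen, I'll begin three daily tail-vein injections of concentrated RCASBP(A) encoding mCherry and either hairpin. A few mice checked at 72 hours should have no red fibers. I'll collect the others three weeks after dosing ends, fix at once, and stain for laminin with Pax7 or MyoD.

Scrambled red cells should be over 95% Pax7+ and under 5% MyoD+. If the factor maintains rest, knockdown should raise both the MyoD+ fraction and red fibers per red single cell. Total Pax7 counts could miss that.

The evidence is thin and labs disagree, so I'll pilot the labeling efficiency, with TVA-negative controls and EdU during injections. My conclusion will cover only labeled cells.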